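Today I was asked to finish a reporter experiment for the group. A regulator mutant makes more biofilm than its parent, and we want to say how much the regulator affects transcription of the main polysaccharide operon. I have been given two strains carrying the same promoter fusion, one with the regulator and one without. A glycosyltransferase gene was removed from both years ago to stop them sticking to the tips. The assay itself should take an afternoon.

Before booking the reader, I wrote out the genotypes. I am really comparing a double mutant with a single mutant. That tells me about normal cells only if the two mutations act independently, which nobody here has tested. Losing polysaccharide synthesis might create the very difference I am looking for, and it would repeat perfectly well.

So the job needs four strains. I must make a reporter pair with complete matrix genes and run it beside the old pair, using the medium, temperature and aeration that give the extra biofilm. I can deal with stickiness by dispersing each entire culture, measuring OD600 on that same suspension, and checking protein if clumps remain.

I will quote mutant over wild type from the new pair, with a confidence interval and absolute difference. Then I will test the regulator-by-glycosyltransferase interaction in a two-way ANOVA on log activity. There is too little evidence to say how common this trouble is. If my ratios agree tightly, we can keep the old strains for this promoter and condition.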